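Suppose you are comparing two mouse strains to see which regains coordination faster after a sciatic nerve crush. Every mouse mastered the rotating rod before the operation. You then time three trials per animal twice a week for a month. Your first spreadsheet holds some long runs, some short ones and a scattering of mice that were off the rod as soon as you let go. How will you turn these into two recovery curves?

Most people enter zero for each immediate fall and take the average, which confuses a mouse that cannot stay on with one that does not try. If a fraction p refuse regardless of ability, and real latencies have mean m and standard deviation s, your mean becomes (1 − p)m and your variance becomes (1 − p)s² + p(1 − p)m². So 40% refusal in both strains erases 40% of their difference. Deleting all zeros fails too, because you discard the most impaired mice.

You must separate the two at the rod, using rules written beforehand. These mice have healthy forelimbs, so define an attempt as grasping with the forepaws and working to stay on. Have a blinded observer record that before the time. Failed attempts keep their zeros. After a non-attempt, check for pain, illness and cage-lid grip, and allow two rested retries. If the mouse still does not try, leave the latency blank.

Average attempted trials and report refusals by strain. Because refusal might reflect impairment, also analyse with refusals as zeros. This criterion is reasoned rather than validated, so film the trials and check that a second blinded rater agrees.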